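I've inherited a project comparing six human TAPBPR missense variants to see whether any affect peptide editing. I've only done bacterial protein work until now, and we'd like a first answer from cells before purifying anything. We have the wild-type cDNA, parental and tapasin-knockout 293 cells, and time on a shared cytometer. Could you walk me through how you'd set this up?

I'd use a cell-surface peptide exchange assay as your main readout. TAPBPR at the plasma membrane loads added fluorescent peptide onto MHC-I, and 293 cells already carry HLA-A2, a good substrate. Rescue of surface A2 in your tapasin knockout is a useful second assay, but overexpressed full-length TAPBPR can rescue despite an editing defect, probably by chaperoning nascent MHC-I. For that assay, fuse the luminal domain to the HLA-G transmembrane domain so it reaches the surface. Treat rescue as a proxy for editing only if the wild-type fusion works and one carrying TN6, a set of mutations that disrupts binding to folded MHC-I, stays near empty vector.

For peptide loading, clone the cDNA into a CMV vector with a FLAG tag after the signal peptide, and replace the cytoplasmic tail with that of CD8 to increase surface expression, or use the same HLA-G fusion. Pilot wild type, empty vector and a binding-defective mutant (TN5 or TN6) before making your six variants. Order a known A2-binding peptide with a fluorophore on an outward-facing residue, plus a nonbinding control.

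Transfect parental cells at about 70% confluence in 24-well plates, using 500 ng total DNA per well, including 50 ng of GFP plasmid. After 24 to 48 hours, add peptide in serum-free medium for 15 to 60 minutes at 37°C. Try 1 nM to 1 µM initially, then choose a dose and time at which wild type is well above background but unsaturated. Wash gently, since 293 cells detach easily, harvest without trypsin, and stain on ice with anti-FLAG and a viability dye. Stain parallel wells with BB7.2 to measure surface A2.

Bring unstained and single-color controls to the cytometer, and collect about 10,000 live, single, GFP-positive cells per sample. Compare median peptide fluorescence at matched FLAG levels, subtract background and normalize to wild type across three independent transfections. Pay most attention to modest expressers, because excess TAPBPR hides partial defects.

Low loading with normal FLAG and A2 suggests impaired editing or MHC-I binding, whereas low FLAG points to folding or trafficking. For variants in the membrane anchor or tail, keep the native protein and use knockout rescue, staining with BB7.2 at 48 hours, though normal rescue won't establish normal editing. Then purify wild type and any interesting variants, using mammalian or insect secretion because TAPBPR needs its disulfides.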